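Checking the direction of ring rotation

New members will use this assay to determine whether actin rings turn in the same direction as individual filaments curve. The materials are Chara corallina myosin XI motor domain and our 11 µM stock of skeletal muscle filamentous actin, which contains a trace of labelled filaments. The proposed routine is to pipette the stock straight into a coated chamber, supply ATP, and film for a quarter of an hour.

The undiluted 11 µM stock is the detail to catch, because it is over four times the recommended load. Such heavy loading favours streams, and the few rings may take half an hour, well beyond your movie.

1. Increase the myosin coating until dilute filaments curve no more tightly, and note their turning direction. This provides your reference.
2. Dilute the actin stock to 2.4 µM. This matters most, since the resulting 15 or so filaments/µm² gives stable rings in about ten minutes.
3. Use buffer without methylcellulose, because 0.5% or more makes rings unstable.
4. Bind the actin and wash, both without ATP, to leave only attached filaments.
5. Divide the number of labelled filaments by the area viewed and the fraction labelled. This reveals the true coverage, most of which is invisible.
6. Supply ATP and film for 15–20 minutes under dim illumination to preserve the fluorescence.
7. Score rotation in stationary rings after ten minutes, since earlier ones sometimes dissolve. If streams still fill the field, prepare another chamber with less actin.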